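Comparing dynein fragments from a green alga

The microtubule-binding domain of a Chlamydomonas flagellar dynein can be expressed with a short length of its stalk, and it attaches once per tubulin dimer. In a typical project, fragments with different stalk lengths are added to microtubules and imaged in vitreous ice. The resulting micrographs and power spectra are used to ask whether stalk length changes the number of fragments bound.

Count bound material by its density in real space. The 80 Å layer line is ambiguous here, because altering the stalk may let a fragment rock. About 15 Å of root-mean-square axial movement makes a full lattice diffract like a half-empty one, even after normalization to the 40 Å line.

Image naked microtubules and a saturated reference fragment under the same conditions. Sum aligned, undamaged segments without favouring decorated ones, grouping by protofilament number and defocus. Average lengthwise, scale to the tubulin wall, and integrate the outer density, M, over a band that includes its diffuse edge. Then calculate C = (M − M_bare)/(M_saturated − M_bare), allowing for differences in fragment mass, and compare it with the range among saturated replicates.

Substantial density accompanied by a weak line signifies disordered binding. Suspect poor binding only when both are low. Because this score is unproven and very flexible material can escape averaging, confirm ambiguous cases by co-sedimentation in the imaging buffer, with and without microtubules.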